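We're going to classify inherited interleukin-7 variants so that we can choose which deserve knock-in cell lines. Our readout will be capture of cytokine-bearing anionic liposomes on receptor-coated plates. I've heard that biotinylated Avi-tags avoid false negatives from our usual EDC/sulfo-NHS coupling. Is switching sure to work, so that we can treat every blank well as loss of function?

It isn't guaranteed. Biotin attachment recovers binding that direct coupling hides in a SARS-CoV-2 receptor-binding domain variant, but that hasn't been established for cytokines. It is still the first thing to try, and unchanged lysines are no reason to skip it.

Give every variant the same biotinylated C-terminal Avi-tag and load equal amounts onto one streptavidin-liposome batch. For any blank, titrate the uncoupled protein beside wild type in a receptor ELISA, with shared-tag detection and blocker-only wells. Prioritize variants that still fail as fresh, folded, unaggregated protein.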